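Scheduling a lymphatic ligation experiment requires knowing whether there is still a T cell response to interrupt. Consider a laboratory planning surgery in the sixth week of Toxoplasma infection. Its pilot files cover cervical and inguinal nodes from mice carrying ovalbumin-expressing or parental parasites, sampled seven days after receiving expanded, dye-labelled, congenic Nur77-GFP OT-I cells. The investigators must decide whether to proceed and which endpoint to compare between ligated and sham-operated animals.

Both decisions should rest on division. For each node type, calculate the percentage of congenic donors that have become as dye-negative as host CD8 cells, then subtract the parental group's mean from the ovalbumin group's mean. A reproducible excess provides the endpoint for both surgical arms.

Day-seven GFP may show nothing despite a severalfold dilution difference, prompting needless cancellation. This behaviour is documented only narrowly, so check the reporter against parental infection. Retain parental controls in each arm, because inguinal nodes can be as positive as cervical nodes even when parasite DNA is largely confined to the brain.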